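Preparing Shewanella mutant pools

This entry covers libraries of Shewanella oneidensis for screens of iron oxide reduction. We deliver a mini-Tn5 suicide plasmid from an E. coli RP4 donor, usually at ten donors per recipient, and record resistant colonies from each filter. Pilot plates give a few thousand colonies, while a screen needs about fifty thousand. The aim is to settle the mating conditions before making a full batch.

1. Avoid simply adding donors. This plasmid lacks entry exclusion, so repeated mating can kill recipients.
2. Express RP4 trbK from inside the transposon, using Shewanella-compatible expression signals. It limits further mating only when made in the recipient.
3. Compare plasmids with and without trbK at 1:1 and 10:1, fixing recipient input and time, because protection in this host needs checking.
4. Counterselect donors and divide viable recipients by a donor-free count to reveal killing.
5. Maximise mutants per filter, since percentages conceal deaths. If losses continue, lower the ratio or shorten the mating.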